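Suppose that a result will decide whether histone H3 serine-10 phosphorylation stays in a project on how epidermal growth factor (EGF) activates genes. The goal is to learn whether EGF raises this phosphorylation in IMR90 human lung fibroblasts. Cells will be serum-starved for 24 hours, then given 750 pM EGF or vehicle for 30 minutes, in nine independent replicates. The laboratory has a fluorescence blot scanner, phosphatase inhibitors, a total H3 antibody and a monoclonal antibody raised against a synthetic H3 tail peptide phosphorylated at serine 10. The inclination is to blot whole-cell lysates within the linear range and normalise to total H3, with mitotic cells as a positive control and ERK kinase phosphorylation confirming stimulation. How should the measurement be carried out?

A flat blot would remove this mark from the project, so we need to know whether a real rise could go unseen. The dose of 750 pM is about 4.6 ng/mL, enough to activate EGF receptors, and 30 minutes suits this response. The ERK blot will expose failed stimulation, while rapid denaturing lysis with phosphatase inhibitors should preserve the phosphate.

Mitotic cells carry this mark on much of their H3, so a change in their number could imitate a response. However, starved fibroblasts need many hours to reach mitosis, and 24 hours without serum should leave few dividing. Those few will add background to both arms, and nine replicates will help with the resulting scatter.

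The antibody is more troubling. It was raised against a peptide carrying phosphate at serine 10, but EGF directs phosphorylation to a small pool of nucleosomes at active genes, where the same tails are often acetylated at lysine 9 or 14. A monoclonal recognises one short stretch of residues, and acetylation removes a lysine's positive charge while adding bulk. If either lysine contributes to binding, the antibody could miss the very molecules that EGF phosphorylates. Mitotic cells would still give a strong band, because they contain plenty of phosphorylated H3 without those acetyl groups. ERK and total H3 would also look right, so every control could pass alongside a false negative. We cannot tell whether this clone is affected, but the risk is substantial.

Before choosing a replacement, we should ask what else those lysines carry. Lysine 9 directly adjoins the phosphate and is methylated on a large share of H3, so an antibody that tolerates acetylation could still overlook many tails. Our picture of active genes would not predict that these matter, since this methylation usually accompanies silencing. It took experiments to find that EGF tends to raise phosphorylation on the dimethylated tails in starved fibroblasts, where many ordinary clones cannot see it. The evidence is narrow and varies between laboratories, so we should test it ourselves.

We should keep the quantitative design, making an antibody to dimethyl-lysine 9 plus phosphoserine 10 our principal probe and running the present clone alongside, each normalised to total H3. Our one preliminary is to check both against spotted plain, dimethylated and acetylated peptides, each with and without phosphate, to confirm specificity and expose remaining gaps. We can reasonably trust a consistent increase with either validated probe as grounds to keep the mark.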